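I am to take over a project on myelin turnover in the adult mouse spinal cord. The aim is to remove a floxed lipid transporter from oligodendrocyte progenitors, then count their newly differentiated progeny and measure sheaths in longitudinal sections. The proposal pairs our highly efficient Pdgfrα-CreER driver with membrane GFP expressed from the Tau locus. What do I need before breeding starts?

I need a different tracing driver. Ours is reportedly progenitor-specific with Rosa26-YFP, yet with Tau-mGFP its labeling is too widespread to count, for unknown reasons. That is known from brain in one colony, so I must check cord myself.

I'll pilot the separate, less efficient Pdgfrα-CreERT2 line, looking for resolvable cells and nearly blank vehicle controls, and trace with it if it passes. Its partial deletion could mask the transporter's role, so I'll confirm cell production by counting EdU-positive, CC1-positive cells with the efficient driver, leaving out Tau-mGFP.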